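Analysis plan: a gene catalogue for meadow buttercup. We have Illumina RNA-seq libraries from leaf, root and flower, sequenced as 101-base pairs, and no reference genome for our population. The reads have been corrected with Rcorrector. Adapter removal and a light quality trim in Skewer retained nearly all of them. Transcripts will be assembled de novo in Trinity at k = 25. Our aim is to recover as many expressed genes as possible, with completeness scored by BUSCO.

The lightly trimmed reads will be assembled as they are. How hard to trim depends on the assembler. With SOAPdenovo-Trans at k = 25, light trimming can roughly halve BUSCO recovery, so that program needs corrected reads and a Q15 sliding window, even at the cost of nearly a quarter of the data. Our assembler is Trinity, which tolerates light trimming and usually gives a slightly more complete assembly with it. Since completeness is our aim, we will keep the Skewer output, run Trinity and report BUSCO recovery.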